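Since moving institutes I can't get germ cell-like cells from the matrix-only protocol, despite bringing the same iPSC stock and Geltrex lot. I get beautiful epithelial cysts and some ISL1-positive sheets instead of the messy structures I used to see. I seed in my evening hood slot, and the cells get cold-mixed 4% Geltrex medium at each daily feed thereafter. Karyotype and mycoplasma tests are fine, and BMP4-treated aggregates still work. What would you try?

I'd first try getting Geltrex onto the cells about 2 hours after seeding. As you describe it, they spend their first night or longer without an overlay, and your evening slot may have changed that interval. A next-day overlay favours tidy epiblast-like cysts and amnion-like sheets, while an early one gives the messy, mixed structures where germ cell-like cells arise. The best interval may vary by line, but one plate can test it alongside the alternatives.

1. For timing, add 4% Geltrex at 2, 12 or 24 hours, including your old interval if you recorded it. Borrow a morning slot if needed. Include 10 µM Y-27632 in the early overlays, withdraw it from all wells 24 hours after seeding, and renew the Geltrex daily.
2. Effective density may have shifted with a new counter or different attachment, though adjusting it is unlikely to rescue a late overlay. Cross the timings with half, usual and double density, and compare next-day images with old photographs.
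3. Less matrix may be reaching the cells if it warmed during the move or gels during mixing. Compare a fresh vial, thawed on ice and handled with chilled tips. Match your old medium, plates and feed volume too, since volume affects endogenous signals.

Stain for ISL1, SOX17, TFAP2C and NANOG on days 3 and 5. Your working aggregates show that the cells can respond, so include overlay wells with 10 ng/mL BMP4 from the first feed. If only those work, endogenous induction is probably too weak or late, and low-dose BMP4 is your practical fallback.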